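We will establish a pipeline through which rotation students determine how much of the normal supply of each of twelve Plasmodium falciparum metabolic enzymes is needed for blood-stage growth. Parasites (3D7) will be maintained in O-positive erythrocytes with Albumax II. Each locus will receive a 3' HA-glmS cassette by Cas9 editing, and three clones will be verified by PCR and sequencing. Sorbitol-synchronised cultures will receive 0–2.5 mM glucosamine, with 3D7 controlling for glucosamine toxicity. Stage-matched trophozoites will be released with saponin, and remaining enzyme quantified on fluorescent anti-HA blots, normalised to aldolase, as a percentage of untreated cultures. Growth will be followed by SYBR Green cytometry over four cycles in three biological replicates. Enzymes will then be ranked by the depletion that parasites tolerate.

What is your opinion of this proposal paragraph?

The paragraph promises to measure how much of the normal enzyme supply parasites need, so the ranking depends on both the growth measurement and the meaning of one hundred percent. The growth side looks sound. Parental 3D7 covers glucosamine toxicity, four cycles should reveal most delayed defects, and three verified clones protect against clonal oddities. Stage matching limits the risk of mistaking delayed development for depletion, while aldolase is a reasonable loading reference provided it is not a target.

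The denominator is more troubling, because your untreated cultures are already edited. Inserting HA-glmS changes the transcript's 3' end, the tag can alter protein stability, and the ribozyme may cleave without added glucosamine, since parasites make their own glucosamine-6-phosphate. Each line could therefore start well away from its native level, by an amount that differs between loci. As a rough illustration, if a line starts at 30 percent of normal and tolerates a further halving, you would report that it grows on 50 percent when it actually grows on 15 percent.

Nothing planned would reveal this. Parental 3D7 has no HA signal to compare, all three clones share the same cassette, and sequencing says nothing about abundance. Normal untreated growth would offer little reassurance, because enzymes present in large excess are precisely those that can lose much of their supply unnoticed. Differences of a few fold could readily reorder your twelve enzymes. Separately, glmS knockdown is often incomplete, so a line that never slows reveals only the limit of the ribozyme.

I would keep the pipeline with two amendments. First, measure each enzyme in untreated tagged clones against stage-matched parental 3D7, using targeted mass spectrometry of native peptides, and rescale the students' blots to that baseline. Second, report tolerated depletion as a lower bound wherever growth never falls. I am confident that the baseline is unmeasured as written, and think the risk of a distorted ranking is substantial, although its size will vary by locus.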